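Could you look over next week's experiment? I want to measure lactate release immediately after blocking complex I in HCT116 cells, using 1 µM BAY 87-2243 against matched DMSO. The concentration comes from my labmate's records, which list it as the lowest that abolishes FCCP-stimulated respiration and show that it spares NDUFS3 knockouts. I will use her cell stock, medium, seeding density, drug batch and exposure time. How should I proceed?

A working concentration like this comes from exposing one line to increasing amounts of inhibitor until maximal respiration disappears, then checking that cells without complex I grow undisturbed. The resulting number belongs to those cells under those conditions.

Trouble arises when it is taken elsewhere. B16-F10 melanoma cells, for instance, require about twenty times as much of your compound for an acute block, so borrowing the HCT116 dose would leave them respiring. New media also call for a check.

You, however, are keeping the cells, medium and exposure for which the dose was established. Your labmate has already used the right endpoint and the right specificity control. Another titration would only repeat her work.

Seed replicate wells, add drug or vehicle, and keep DMSO equal and no higher than 0.1%. Collect medium at her exposure time, measure lactate against a standard curve, subtract the cell-free medium blank and normalize to cell number. Then compare treated wells with vehicle wells in the ordinary way. Go ahead with 1 µM.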